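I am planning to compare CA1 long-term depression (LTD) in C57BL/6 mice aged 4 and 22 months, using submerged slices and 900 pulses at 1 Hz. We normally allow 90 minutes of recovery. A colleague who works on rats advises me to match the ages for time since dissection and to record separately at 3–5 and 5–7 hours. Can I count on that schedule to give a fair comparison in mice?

You can count on matching to stop unequal waiting times from posing as an age effect. You cannot count on those particular windows, which are established for Sprague-Dawley and Wistar rat slices recorded submerged at 25–28°C, but not for mice.

In those rats, LTD is missing at 1–3 hours. Aged slices show around half the adult amount or less at 3–5 hours, and the difference is mostly gone at 5–7 hours. Separating the windows reveals an early deficit that a whole-day mean conceals. Matching alone does not achieve this, because even perfectly matched groups give an answer that depends on the hour.

For your mice, build a time course into the first experiments.

1. Treat each dissection as time zero, and enter the start of every train in your records.
2. Hold temperature, calcium and magnesium constant. In Sprague-Dawley slices, raising magnesium from 1.5 to 2.5 mM delays and reduces LTD and leaves no age gap.
3. Give both ages the same spread of start times, using a fresh slice for each train.
4. Cover your normal working range, adding early and late slices where it is sparse. Running from your usual first recording to about seven hours would include both rat windows.
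5. Measure LTD as the percentage fall from baseline at a fixed interval after the train. Plot it against hours since dissection for each age, with several mice contributing across the range.

If LTD is robust and flat across that range in both groups, keep your 90-minute recovery and compare the time-matched ages as usual. If it grows with time, or the age gap changes, choose early and late windows from your own plot, record both ages at matched times in each, and report each window separately.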